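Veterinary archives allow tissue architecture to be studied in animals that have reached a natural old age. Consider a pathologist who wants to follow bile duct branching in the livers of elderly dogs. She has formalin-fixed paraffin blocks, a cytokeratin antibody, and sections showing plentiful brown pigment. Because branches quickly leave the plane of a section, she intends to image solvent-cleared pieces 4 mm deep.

Fluorescence in such a volume comes from antibody-bound dyes and from the tissue itself, especially lipofuscin and blood. Peroxide often leaves these pigments bright enough to resemble staining. Copper sulfate dims them, and thin sections usually tolerate it after labeling. In cleared blocks, however, that sequence also suppresses the specific signal. Copper should therefore precede every antibody.

Begin with dewaxed, delipidated tissue that has been bleached and washed. Immerse it in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, and rock it for three hours in the dark at room temperature. Give two PBS washes of an hour each and a third overnight. Then permeabilize, block, label, and clear. Although these stages take weeks, the pigment remains suppressed.

This procedure comes from human tissue, and findings differ among laboratories, so its value in dog liver must be checked. Divide a specimen, pretreat one half, and include no-primary controls for both. With the microscope settings unchanged, look for lower background and preserved background-subtracted duct signal at both edge and core.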